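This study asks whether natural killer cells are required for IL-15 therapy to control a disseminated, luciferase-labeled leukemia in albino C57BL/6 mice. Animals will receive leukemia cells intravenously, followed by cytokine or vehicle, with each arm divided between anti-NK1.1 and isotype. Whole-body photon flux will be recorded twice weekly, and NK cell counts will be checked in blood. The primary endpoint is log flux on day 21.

The analysis depends first on whether the leukemia binds anti-NK1.1. If it does, the antibody could remove malignant cells along with protective ones, leaving flux low and making NK cells seem unnecessary. Blood NK counts would not reveal this.

Before enrollment, we will stain the inoculum and leukemia recovered from untreated mice with the depleting clone. Staining will include Fc block, a viability dye, an isotype and splenocytes as a positive control, with host lymphocytes gated out of recovered samples.

If either sample is positive, we will substitute a line lacking the target, after verifying that it engrafts, responds to therapy and is no longer directly inhibited by the antibody. We will not attempt a statistical correction, because direct killing alters the load that immunity must control.

With a negative line, benefit within each antibody condition will be mean log flux under vehicle minus that under IL-15. The NK contribution will be benefit under isotype minus benefit under anti-NK1.1, provided depleted vehicle mice remain well above imaging background.

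If benefit persists and direct action has not been excluded, we will report the NK contribution as undetermined.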